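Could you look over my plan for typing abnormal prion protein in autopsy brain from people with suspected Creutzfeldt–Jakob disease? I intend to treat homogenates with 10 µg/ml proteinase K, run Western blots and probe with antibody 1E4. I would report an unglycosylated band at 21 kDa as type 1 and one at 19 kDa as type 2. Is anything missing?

Raise the enzyme dose before you assign any type. At 5–10 µg/ml, 1E4 can show a band near 19 kDa from both type 1 and protease-sensitive abnormal prion protein. Too little digestion therefore makes the fragment look smaller, imitating type 2.

Use more than 25 µg/ml, such as 50 µg/ml for one hour at 37 °C. Your type 1, type 2 and non-CJD controls should give 21 kDa, 19 kDa and nothing, respectively. If they do, read each sample's dominant unglycosylated band. An empty lane cannot exclude prion disease, so investigate those samples for protease-sensitive protein.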